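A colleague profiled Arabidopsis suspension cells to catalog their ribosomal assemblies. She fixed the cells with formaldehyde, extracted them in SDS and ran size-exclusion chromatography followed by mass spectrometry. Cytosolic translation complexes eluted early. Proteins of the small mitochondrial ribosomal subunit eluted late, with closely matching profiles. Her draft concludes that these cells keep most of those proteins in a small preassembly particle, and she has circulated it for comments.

The proposed particle is not yet supported, because nothing shows that fixation worked in the mitochondrial matrix. Intact cytosolic complexes give no such assurance. Matrix assemblies can remain too sparsely linked to withstand SDS even after heavy fixation, and their released proteins then co-elute simply because they are similar in size.

The deciding experiment is a native separation of the same culture. If the subunit is intact there, she should attribute the late peak to probable insufficient crosslinking and catalog it from the native run.

Meanwhile, she should calibrate the column in its SDS buffer and divide each protein's apparent mass by its monomer mass. Ratios around one indicate free proteins, however well the profiles correlate. Peaks with ratios of about two or less, and those in the void, should not be used to infer interactions. Future fixation titrations should include a known matrix complex.

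This weakness is known from sparse human cell evidence, so the native comparison is also her test of whether it applies to plants.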